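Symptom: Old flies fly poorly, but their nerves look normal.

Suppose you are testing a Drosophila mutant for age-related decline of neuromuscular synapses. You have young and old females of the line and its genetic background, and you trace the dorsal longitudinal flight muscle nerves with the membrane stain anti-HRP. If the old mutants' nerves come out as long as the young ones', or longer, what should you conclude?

Do not conclude that the synapses are healthy. In females of several flight-impaired lines, these nerves keep or add length with age while proportionally fewer boutons (terminal swellings) show synaptic markers.

To see whether yours is such a line, repeat with anti-Synapsin added. Count boutons blind by anti-HRP, so that marker-negative ones are included, and calculate the Synapsin-positive percentage per fly. Record flight too. If that percentage drops more with age than in the background, switch your primary readout to markers and add postsynaptic dPak. If neither readout changes, investigate dPak, muscle and physiology.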